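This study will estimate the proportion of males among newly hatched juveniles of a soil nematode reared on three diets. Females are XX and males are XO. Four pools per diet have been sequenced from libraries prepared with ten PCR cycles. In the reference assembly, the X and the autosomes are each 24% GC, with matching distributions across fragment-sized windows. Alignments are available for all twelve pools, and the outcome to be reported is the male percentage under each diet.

Most analysts would start with m = 2(1 − R), where m is the male fraction and R is the X:autosome depth ratio. We will use that calculation.

It becomes misleading when PCR under-represents AT-rich fragments and those fragments are concentrated on one chromosome. For example, the *Strongyloides ratti* X is about two points lower in GC than the autosomes, and amplified female libraries can give ratios around 0.68. An apparent male signal can then be wholly artificial. Such cases require a matched female baseline, b, and the formula 2(1 − R/b).

Our chromosomes have matching GC distributions at the scale of library fragments. Any GC-dependent loss should therefore affect X and autosomes equally and cancel in the ratio. We will take the female ratio as 1 and proceed as follows.

1. We will apply the same duplicate removal and mapping filters to all libraries, retaining uniquely mappable regions.
2. We will divide mean X depth by mean autosomal depth in each pool.
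3. We will convert each ratio to a male fraction, assuming that hatchlings contribute equal amounts of DNA. Ratios of 1, 0.75 and 0.5 correspond to 0%, 50% and 100% males.
4. We will report each diet's mean and confidence interval, and compare diets using the pool as the unit of replication.
5. We will confirm that the ratio is consistent among X scaffolds. Estimates well outside 0–100% will prompt a review of the mapping and assembly.

Experience of amplification bias differs among laboratories, so the analyst should also plot the ratio by GC bin during routine quality control and check that it is level. This uses the existing alignments. No additional control libraries or GC correction are planned.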